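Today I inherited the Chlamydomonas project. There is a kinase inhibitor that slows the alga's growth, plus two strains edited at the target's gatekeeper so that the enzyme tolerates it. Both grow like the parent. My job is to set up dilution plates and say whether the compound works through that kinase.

Healthy growth could hide a half-active enzyme, with another kinase covering. If our compound hits that one too, resistance could vanish or flip. So I'll first compare mutant and wild-type phosphorylation of a separate substrate, drug-free and per unit enzyme. Beside our compound, I'll plate a selective inhibitor of the likely backup and a second target inhibitor that spares it and that the mutant resists. Hypersensitivity to the former but not the latter would suggest compensation, without proving on-target action. The idea is lightly tested, so I'd check whether restoring activity reverses it.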